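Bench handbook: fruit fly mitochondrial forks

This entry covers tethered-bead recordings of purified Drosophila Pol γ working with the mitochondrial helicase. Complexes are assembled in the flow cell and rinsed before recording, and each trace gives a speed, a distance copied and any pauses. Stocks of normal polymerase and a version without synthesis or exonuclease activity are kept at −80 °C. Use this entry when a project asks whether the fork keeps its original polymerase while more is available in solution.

1. Record with buffer, normal polymerase and inactive polymerase, matching the protein concentrations. Inactive enzyme alone is ambiguous, because it may stabilize the helicase as well as compete for the primer.
2. Measure uninterrupted stretches, splitting traces wherever speed stays below one tenth of the mean for at least three seconds. Totals can include synthesis by a replacement that arrived after the original left. Exclude lengths below your resolution from fits, since they are undercounted.
3. Compare the two proteins first, as this matters most. Shorter stretches with inactive enzyme suggest exchange, while an equal gain over buffer suggests a structural effect.
4. Test inactive enzyme on helicase alone. Longer unwinding supports stabilization, although it does not directly show binding.
5. Load inactive enzyme first, rinse and offer normal enzyme. Exchange should rescue synthesis, so failure counts against it.
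6. Confirm that saturating inactive enzyme limits product length in bulk, because a stock that cannot compete would also fail to shorten runs.
7. State the concentrations tested, since displacement may appear at higher ones.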